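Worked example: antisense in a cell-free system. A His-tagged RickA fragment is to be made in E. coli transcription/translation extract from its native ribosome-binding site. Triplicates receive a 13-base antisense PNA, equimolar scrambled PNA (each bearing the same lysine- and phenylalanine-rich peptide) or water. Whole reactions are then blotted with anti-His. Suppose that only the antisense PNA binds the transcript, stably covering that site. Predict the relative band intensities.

The water and scrambled-PNA reactions should give strong bands of similar intensity, and the antisense reaction should give a much weaker band, possibly none.

A PNA stably paired with the ribosome-binding site keeps the 30S subunit from loading, so little His-tagged fragment is made. The scrambled PNA does not bind the transcript and leaves translation free to start. There is no membrane to cross in an extract, and blotting whole reactions captures both soluble and aggregated product, so band intensity follows the amount made.

Could the antisense conjugate instead be inhibiting transcription or translation generally? A cationic peptide can do this at high enough concentration, but the scrambled conjugate carries the same peptide and base composition at the same molarity. Any such effect would dim that lane too, and would be visible against water. It would not explain a loss confined to the antisense lane.

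The expected order is therefore water ≈ scrambled ≫ antisense, with the drop from scrambled to antisense measuring sequence-specific inhibition.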